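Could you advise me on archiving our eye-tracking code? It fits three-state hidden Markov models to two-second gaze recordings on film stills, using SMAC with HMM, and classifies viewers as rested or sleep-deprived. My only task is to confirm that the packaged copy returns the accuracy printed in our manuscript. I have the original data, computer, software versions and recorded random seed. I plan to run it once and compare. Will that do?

Yes. Extra runs matter when you are judging whether weak classification is significant. For recordings and models like yours, with within-condition scaling and one principal component, changing the seed moves mean accuracy by a few percentage points and can reverse that judgement.

You are only confirming that code reproduces a number, and your recorded seed fixes the random draws behind that number. Set the seed as the original script did, run the package once, and compare its accuracy with the manuscript's. If they match, record the number as reproduced and deposit the archive.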